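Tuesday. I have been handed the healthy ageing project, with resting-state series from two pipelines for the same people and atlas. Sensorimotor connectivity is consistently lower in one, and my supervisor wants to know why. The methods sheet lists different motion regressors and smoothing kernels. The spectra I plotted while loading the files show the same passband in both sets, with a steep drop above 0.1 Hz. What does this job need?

I would worry about labels if they were my only evidence of filtering. ABIDE's "filtered" NIAK files equal its unfiltered ones, unlike those of its other three pipelines, and such cases call for comparing variants, checking spectra and remeasuring the gap with filters matched. But my spectra already show matching filters, so I can go straight to the documented differences. I'll swap the motion regressors, then separately the smoothing kernel, and see how far each swap moves the within-person sensorimotor gap in z = arctanh(r). That will give me my ranking.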